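An extra 154 daltons appears on some heavily modified uridines when transfer RNA is digested for mass spectrometry, probably added as enzymes cut resistant fragments. The expected form is undercounted although digestion looks complete. Confirming that a catalyst did its job says little about what else it did.

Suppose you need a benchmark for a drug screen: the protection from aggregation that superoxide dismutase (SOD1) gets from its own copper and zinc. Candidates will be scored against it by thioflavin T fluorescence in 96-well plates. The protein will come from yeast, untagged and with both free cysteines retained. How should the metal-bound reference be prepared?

Loading metal in a tube would put a catalyst beside groups it can alter. Copper corresponds to the digestion enzymes, and cysteine to the uridine. Reconstitution can irreversibly oxidize SOD1's thiols despite full metal content and activity. Probably for that reason, the product can resist aggregation where cell-metalated protein does not, and useful drugs would look feeble beside it. Altered nucleosides can in principle be added back into a total, but an aggregation curve needs an independent control.

1. Keep protein with the metals it acquired in cells, and measure occupancy.
2. Label as-isolated, metal-free and any reconstituted protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. Fewer gel shifts mean fewer thiols.
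3. Accept a reconstituted reference only if it retains its thiols and aggregates again after metal removal.
4. Otherwise, use the as-isolated protein and state its occupancy.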